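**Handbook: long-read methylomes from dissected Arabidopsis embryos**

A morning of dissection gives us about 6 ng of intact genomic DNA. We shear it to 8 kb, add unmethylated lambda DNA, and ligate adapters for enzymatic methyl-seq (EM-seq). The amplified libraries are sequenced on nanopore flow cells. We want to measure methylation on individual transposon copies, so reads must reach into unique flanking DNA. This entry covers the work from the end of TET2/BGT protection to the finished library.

Denature these samples in about 67% formamide at 80 °C, replacing the kit's 20% at 85 °C. The kit conditions work, but tend to give less library and more duplicates from scarce, long DNA. Heat probably breaks some strands, and a single break between the adapters prevents amplification, however many cycles you add.

1. Bead-purify the protected DNA and elute in 6.6 µL to leave room for formamide. Concentrate a larger eluate in full, since taking an aliquot discards unique molecules.
2. Add 13.4 µL formamide. Each percentage point lowers the melting temperature by about 0.6 °C, which easily pays for the cooler incubation.
3. Heat at 80 °C for 10 minutes, then chill at once to keep the strands apart.
4. Add the deamination reagents directly, to 100 µL, and incubate as usual. APOBEC tolerates the remaining 13.4% formamide, so an extra cleanup would only lose DNA.
5. Purify and amplify with KOD One or another long-range polymerase that accepts uracil, because the templates now contain it throughout.
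6. Use 0.82–0.9 volumes of ProNex beads to remove short products, which would waste sequencing capacity. Expect a read N50 near 5 kb.
7. Check conversion on lambda, because undeaminated cytosines look methylated. Plants have real non-CpG methylation, so those nuclear sites cannot serve as the control. Compare with short-read data if you have any.

Support for these settings is limited and comes from human DNA, and they may not be optimal. To confirm the benefit, split some seedling DNA between both conditions and use equal PCR cycles. Always do this first if the enzyme formulation changes or the deamination volume is smaller. Judge by duplicates and CpG coverage at matched depth, since a more complex library can give slightly less raw output.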